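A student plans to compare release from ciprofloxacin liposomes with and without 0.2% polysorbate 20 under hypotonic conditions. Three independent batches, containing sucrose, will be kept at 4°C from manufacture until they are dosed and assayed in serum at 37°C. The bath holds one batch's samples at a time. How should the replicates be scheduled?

An additive combined with storage raises the question of whether the stored vesicles will still behave as intended. Freezing can upset both their dispersal and their kinetics. When these liposomes are frozen, polysorbate 80 causes unexplained agglomeration despite sucrose, and even the compatible polysorbate 20 and Brij 30 mainly give a burst, followed by release at about half the unfrozen rate.

Those effects require a freeze, and material held at 4°C never has one. The surfactant can be expected to accelerate release throughout, so an ordinary paired design will do. The student should run one batch per session, split it into treated and untreated portions, and sample both at the same times. The analysis then uses the three within-batch differences, with each batch counted as one replicate.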